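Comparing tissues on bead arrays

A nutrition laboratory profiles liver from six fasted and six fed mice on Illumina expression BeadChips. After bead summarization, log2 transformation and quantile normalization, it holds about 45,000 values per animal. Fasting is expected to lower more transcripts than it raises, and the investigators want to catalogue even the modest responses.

Matching the arrays' distributions can leave intensity-dependent skew, especially when regulation is lopsided. Unchanged genes then become significant and may dominate the catalogue. Before testing, plot the difference between group means against their average, with a lowess curve. Plot each array likewise against r, each probe's mean with 25% trimmed from either end.

If the trends leave zero, apply global rank-invariant set normalization. Remove controls, leaving N probes, and rank these within arrays. Discard the (N − 5000)/4 with the greatest rank variance across arrays. Perform four such rounds, re-ranking each time, because responsive genes displace stable ones.

For each array's values x, fit a lowess curve f (span 0.25) to M = x − r against A = (x + r)/2. Use only the 5,000 survivors, since fitting everything could erase real repression. Interpolate for all probes and test x − f(A).

Support for this method comes from Affymetrix data and simulations, so verify on bead arrays that the plots flatten and replicate variance falls.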